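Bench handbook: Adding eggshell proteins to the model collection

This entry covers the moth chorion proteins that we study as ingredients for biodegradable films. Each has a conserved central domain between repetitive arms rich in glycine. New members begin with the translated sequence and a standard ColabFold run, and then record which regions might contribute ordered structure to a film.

1. Measure non-gap alignment depth at each residue before labelling the arms disordered. MMseqs2 can miss repeat matches, and poorly covered repeats tend to be drawn as coil.
2. Where depth is low, search UniRef90, small BFD and MGnify with Jackhmmer, because it can yield hundreds of times more matches. Avoid masking, which would hide them again.
3. Pool the hits and remodel once the arms gain coverage, since a consistent fold may now appear.
4. File that fold as unproven until measurements support it, because AlphaFold2 can invent repeat structures.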